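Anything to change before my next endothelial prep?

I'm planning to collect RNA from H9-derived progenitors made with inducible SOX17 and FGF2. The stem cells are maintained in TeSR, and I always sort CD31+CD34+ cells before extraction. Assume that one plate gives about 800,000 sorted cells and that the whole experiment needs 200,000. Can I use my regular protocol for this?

Best answer: Keep sorting on CD31 and CD34 together, because that step determines which cells end up in your RNA sample. CD34 can turn up without CD31, even alongside VE-cadherin, so retain both markers in the gate.

There is one change I would recommend to someone in different circumstances. H9 cells kept in E8 for several passages become around 90% double-positive with SOX17 and FGF2, and they convert less efficiently from TeSR. Anyone extracting from the whole well, or struggling to collect enough cells, should switch before spending time on induction tweaks.

You are sorting, though, and one plate covers your requirement four times over. The unconverted cells are discarded before extraction, so higher starting purity would just give you more spare cells after a wait of several passages.

Give your normal doxycycline course, at 500 ng/mL or more for four to five days, with 25 ng/mL FGF2 from the day 2 replating. Then harvest, sort and extract. Yes, stay in TeSR and run your regular protocol.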